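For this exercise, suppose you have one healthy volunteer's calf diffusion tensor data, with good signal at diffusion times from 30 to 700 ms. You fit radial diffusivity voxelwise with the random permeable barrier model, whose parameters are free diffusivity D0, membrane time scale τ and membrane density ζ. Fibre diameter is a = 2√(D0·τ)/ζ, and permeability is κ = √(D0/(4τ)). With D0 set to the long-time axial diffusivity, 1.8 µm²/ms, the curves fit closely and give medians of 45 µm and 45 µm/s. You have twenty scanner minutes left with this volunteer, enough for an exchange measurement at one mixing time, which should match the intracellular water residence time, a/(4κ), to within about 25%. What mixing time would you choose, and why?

Your medians give 45/(4 × 45) seconds, or 250 ms, so the question is whether that is reliable to 25%. Noise is an unlikely obstacle given your signal, and your diffusion times bracket the implied τ of about 220 ms. A ratio of medians can differ from the median ratio, but probably only modestly in fairly uniform muscle.

Fixing D0 is harder to dismiss. The model needs the diffusivity across the fibre before water meets the outer membrane, whereas you supplied the diffusivity along it at long times. These differ in both direction and time scale. From general knowledge of muscle, myofilaments and internal membranes hinder transverse motion, which could put the appropriate value below 1.8. Obstacles along the fibre could bias it the other way.

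To see whether that matters, note that your formulas reduce the residence time to τ/ζ. Your fit has ζ near 0.89, and the model's long-time plateau, D0/(1 + ζ), is about 0.95 µm²/ms. Holding that plateau fixed, a D0 of 1.6 gives ζ near 0.68, while 2.0 gives 1.10. Even with τ unchanged, the residence time becomes roughly 330 or 200 ms.

Could τ move to cancel this? A lower D0 means less of the decline has happened by your earliest measurement, so the fit needs a slower decline and a longer τ. The two shifts therefore reinforce each other. An error of about 10% in D0 could plausibly change the answer by something approaching twofold while the curves still look good. I am fairly confident that 250 ms is not established to your tolerance, though less sure which way it errs.

Before starting the scan, I would average the radial curve over one homogeneous muscle and refit it with D0 free. That takes moments, and averaging gives the third parameter its best chance of being constrained. Set the mixing time to τ/ζ from that fit, which I tentatively expect to exceed 250 ms. If its uncertainty is wider than 25%, still scan at that estimate, but treat the measurement as exploratory.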